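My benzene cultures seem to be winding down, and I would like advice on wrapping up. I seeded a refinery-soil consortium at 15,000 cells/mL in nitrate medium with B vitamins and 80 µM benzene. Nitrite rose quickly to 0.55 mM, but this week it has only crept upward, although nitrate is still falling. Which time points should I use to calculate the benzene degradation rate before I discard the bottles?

Keep those bottles, as degradation may only just be starting. With so small an inoculum, the fast nitrite rise probably came from other community members using additives, possibly the vitamins. Benzene consumption tends to coincide with the slower phase you are now seeing.

Neither nitrite slope converts reliably into a benzene rate. Follow benzene itself by gas chromatography every few days, with uninoculated bottles to correct for leakage, and fit each culture's actual decline. This pattern may not hold in every enrichment, so check whether benzene-free transfers reproduce your early nitrite.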